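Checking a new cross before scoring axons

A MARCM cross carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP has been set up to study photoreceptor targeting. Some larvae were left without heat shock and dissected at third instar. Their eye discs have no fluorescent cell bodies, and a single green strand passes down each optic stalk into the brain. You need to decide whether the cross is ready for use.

Keep the cross, and leave that strand out of all counts. Bolwig's nerve is expected to fluoresce despite Tub-Gal80, so rejecting these animals would waste good material. Confirm that the strand arrives from the mouth hook region, crosses the disc and ends in the larval optic neuropil. Check several unshocked animals, as the pattern is not widely documented. After clone induction, accept only axons connected to green cell bodies in the disc. Suspect missing Gal80 when the entire photoreceptor field glows.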